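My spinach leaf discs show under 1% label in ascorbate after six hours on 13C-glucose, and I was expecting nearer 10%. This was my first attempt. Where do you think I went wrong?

My best bet is that the leaf's own sugars diluted your tracer. Ascorbate also turns over slowly in mature leaves, so 10% in six hours may be optimistic. Poor uptake is the next suspect.

To separate these, measure label in hexose phosphates or sucrose in your existing extracts. Well labeled sugars mean slow ascorbate synthesis, while weak labeling means dilution or poor uptake. Check the calculation too: uniformly labeled glucose shifts ascorbate from m/z 175 to 181 in negative mode, but scrambling produces intermediate masses, so count them all and correct for natural abundance.

Next time, use young leaves from plants kept dark overnight to lower their sugars. Vacuum infiltrate the discs with 25 to 50 mM uniformly labeled glucose in 10 mM MES at pH 6, until they look evenly translucent. Incubate in a shallow layer under modest light, around 100 µmol photons per square meter per second, since darkness suppresses synthesis and bright light adds unlabeled sugar. Sample at 6, 12 and 24 hours, then rinse, freeze and extract in cold acid.

Give a few extra discs 10 mM unlabeled L-galactono-1,4-lactone, the immediate precursor. If their ascorbate doesn't rise, suspect tissue health or extraction losses. If it rises but glucose labeling stays poor, try labeled L-galactose, which bypasses the sugar pool.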